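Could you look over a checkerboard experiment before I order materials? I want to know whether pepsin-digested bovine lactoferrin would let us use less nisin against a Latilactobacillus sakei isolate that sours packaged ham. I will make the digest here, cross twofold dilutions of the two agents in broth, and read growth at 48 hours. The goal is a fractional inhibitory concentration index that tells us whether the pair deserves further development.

Settle how you end the digestion first. Incubate 5% (w/v) lactoferrin with porcine pepsin, at 3% of the protein mass, for 4 hours at pH 3.0 and 37 °C. Then add 1 M NaOH slowly until the pH reaches 8.0, which inactivates the enzyme.

Skip the usual treatment of 80 °C for 15 minutes. It gives a digest roughly twentyfold weaker in broth against one L. sakei strain, and yours may respond similarly. That is over four wells of your dilution series, enough to push the digest's minimum inhibitory concentration (MIC) off the plate.

Your index needs that number. For each agent, you divide its MIC in combination by its MIC alone, and then add the two ratios. You cannot assume the effect of heating cancels out.

Measure each agent alone to center the ranges. Keep the final pH equal across wells, and run an enzyme and salt blank with and without nisin, because the NaOH adds salt. Then run your checkerboards on independent, unheated digests stopped at pH 8.0.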